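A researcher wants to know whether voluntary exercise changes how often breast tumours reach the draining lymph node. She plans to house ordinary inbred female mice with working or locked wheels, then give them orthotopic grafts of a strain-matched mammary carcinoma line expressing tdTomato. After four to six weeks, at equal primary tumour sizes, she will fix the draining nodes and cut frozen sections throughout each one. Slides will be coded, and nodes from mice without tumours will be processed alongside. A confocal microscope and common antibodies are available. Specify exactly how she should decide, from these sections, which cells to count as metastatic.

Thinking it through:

The obvious rule is to count tdTomato-positive cells, with tumour-free nodes setting the background. But could a red cell be innocent, or a metastatic cell be dark?

Draining nodes receive tumour debris and vesicles, which macrophages and dendritic cells take up. Those cells can be red without any metastasis, and tumour-free controls cannot reveal this because they have no source of tdTomato. Exercise could alter lymph flow and hence this signal.

The reverse error also looks plausible. These mice have intact immunity, and tdTomato is a foreign protein. Four to six weeks allows selection for cells that have lost or silenced it. If exercise changes immune pressure, it could change the proportion of invisible metastases, even at equal primary size. Coding the slides would not correct that, so requiring red fluorescence seems unsafe.

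I need an independent identifier, and cytokeratin is the practical choice. Some nodal reticular cells express keratins, but their slender shape and presence in control nodes help distinguish them. Some mammary lines express little keratin, which the primary tumours would reveal.

I would therefore stain sections throughout each node for pan-cytokeratin, CD45 and DNA, and examine confocal stacks without first selecting red regions. She should count a cell as metastatic when it lies within the node or its sinuses, has an intact nucleus resembling those of the primary tumour, shows cytoplasmic keratin around that nucleus, and lacks its own CD45 rim, whether or not it is red. Red puncta in leukocytes and anuclear fragments do not count. Any qualifying cell makes the node positive, with single cells and clusters reported separately.

I am fairly confident this is less biased than fluorescence alone. Before scoring, she should confirm that primaries from both groups stain consistently for keratin, including any dark regions, and substitute a marker the line retains if they do not.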